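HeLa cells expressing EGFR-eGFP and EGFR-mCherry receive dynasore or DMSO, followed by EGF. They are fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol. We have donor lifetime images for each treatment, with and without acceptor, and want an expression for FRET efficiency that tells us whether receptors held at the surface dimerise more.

The usual E = 1 − τDA/τD assumes only eGFP emits. Dynasore fluoresces too, and can survive this processing and permeate the mountant. Photons add, so with drug share f,

τ ≈ (1 − f)τcell + fτdrug.

Increasing f can drag 2 ns towards 0.7 ns, imitating strong FRET. Because f depends on expression and quenching, treated donor-only references cannot cancel it.

Evidence is limited, so first measure f: divide drug-dependent counts in identically processed untransfected cells by total counts in expressing cells. Replace dynasore unless the bias, f(1 − τdrug/τcell), is well below your expected efficiency. Cross-check acceptor anisotropy, which FRET lowers and immobilised drug raises.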